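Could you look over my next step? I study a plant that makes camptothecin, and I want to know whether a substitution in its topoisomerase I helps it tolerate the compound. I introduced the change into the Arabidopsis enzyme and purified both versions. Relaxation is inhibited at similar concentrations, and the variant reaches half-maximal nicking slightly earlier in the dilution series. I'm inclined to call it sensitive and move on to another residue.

Keep this residue until you have compared the heights of the nicking curves. Reaching half of a tiny maximum can take very little drug, and relaxation can be inhibited even when few cleavage complexes are trapped. Your observations therefore fit either sensitivity or resistance.

1. Titrate both proteins to saturation with equal enzyme and plasmid, after checking their drug-free activity.
2. Resolve nicked from closed plasmid and record it as a percentage of input. Do not set each maximum to 100%.
3. Fit nicking = baseline + A × c^h / (CC50^h + c^h), with concentration c, Hill slope h and a separate drug-free baseline for each protein.
4. Divide the variant's net maximum, A, by the wild type's, and estimate uncertainty from replicates.

A ratio near one with retained potency means sensitive. A severalfold drop supports resistance despite the earlier midpoint, which is unreliable on a nearly flat curve. Call a smaller drop a partial response, since no threshold is validated. Experience with this pattern is limited to a few bacterial enzymes, so test your conclusion in matched cells expressing each version.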